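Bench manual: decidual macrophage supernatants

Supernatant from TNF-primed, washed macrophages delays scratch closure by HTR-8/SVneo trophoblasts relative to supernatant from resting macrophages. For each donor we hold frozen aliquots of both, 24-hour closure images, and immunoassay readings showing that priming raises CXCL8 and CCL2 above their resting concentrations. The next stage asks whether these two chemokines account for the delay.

Aim to remove only the surplus. Trophoblasts appear to need resting levels of both chemokines, so near-complete blockade can itself delay closure and conceal a rescue.

1. Rank donors by 1 − resting/primed concentration. This unvalidated estimate of the surplus cannot specify a dose.
2. Test anti-CXCL8, anti-CCL2 and their mixture on scratches at zero and in doublings from 0.125 to 2 µg/mL. Wider spacing can miss the window, and the mixture may need less.
3. Treat both supernatants at every dose, so that overshoot shows in resting wells. Add IgG-matched isotypes to both and include a serum control, to check specificity and motility.
4. Divide the closure gained over isotype in primed supernatant by the gap between resting and primed isotype wells. This measures rescue against unsuppressed cells.
5. Keep the smallest dose that nearly closes that gap and spares resting wells. If those slow without any rescue, explore lower and intermediate doses.
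6. Verify that dose and its neighbors across donors, retitrating for different chemokine loads.
7. Spike resting supernatant with graded recombinant chemokines, because the bell-shaped response is inferred from limited evidence.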